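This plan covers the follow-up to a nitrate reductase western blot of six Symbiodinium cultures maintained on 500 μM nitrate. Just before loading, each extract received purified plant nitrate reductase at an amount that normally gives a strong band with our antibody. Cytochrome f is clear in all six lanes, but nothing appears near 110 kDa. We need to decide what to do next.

Blank lanes usually prompt troubleshooting, which can be misplaced when Symbiodiniaceae have grown steadily on nitrate and may simply contain too little enzyme to see. Here, however, every lane contained a detectable dose of purified enzyme. Low abundance cannot explain the result, so we will treat it as a technical failure.

We will stain the membrane to check transfer of large proteins, verify the antibodies and their dilutions, and rerun the extracts beside a fresh aliquot of the standard. Biological interpretation will wait until that standard is visible.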